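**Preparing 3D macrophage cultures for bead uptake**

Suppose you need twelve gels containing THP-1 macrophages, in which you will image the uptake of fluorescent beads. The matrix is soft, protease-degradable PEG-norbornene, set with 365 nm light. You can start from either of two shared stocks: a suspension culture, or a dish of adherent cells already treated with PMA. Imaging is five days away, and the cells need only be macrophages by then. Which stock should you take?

The adherent cells would enter the gel already differentiated. They look like a shortcut, but such macrophages can survive encapsulation poorly where monocytes of the same line do well. The reason is unsettled.

1. Mix suspension cells into the precursor at 5 million/mL and cure for 2 minutes at 10 mW/cm². This way, no macrophage is detached or exposed to curing.
2. Give each gel 500 µL of RPMI medium with 200 nM PMA for 72 hours to differentiate the cells in place. Wash twice to remove free PMA.
3. Include spare gels, some without PMA. Digest them with collagenase and compare CD11b and CD68 by flow cytometry against plastic-grown macrophages, since survival alone does not show differentiation.
4. Stain other spares for live and dead cells on days 1, 3 and 7, because survival findings vary between laboratories. To learn whether order matters here, cast about three gels from each stock and compare viability before casting and on days 1 and 3.

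For the twelve imaging gels, take the suspension culture.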